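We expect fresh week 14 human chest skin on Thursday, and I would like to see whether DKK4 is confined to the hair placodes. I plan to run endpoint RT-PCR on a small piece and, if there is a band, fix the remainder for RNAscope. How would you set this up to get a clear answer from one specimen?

A band arises from even a few transcripts anywhere in the sample, whereas visible placode staining needs enough within those cells. Uncultured week 14 torso gives the band but essentially no DKK4 staining, so expect a blank.

Fix one piece promptly and co-stain with EDAR to find placodes. Judge native expression there alone. To test the probe, culture another for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, as works in week 12 scalp, alongside a vehicle control. If it stains while uncultured placodes don't, report DKK4 as below in situ detection in week 14 chest.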